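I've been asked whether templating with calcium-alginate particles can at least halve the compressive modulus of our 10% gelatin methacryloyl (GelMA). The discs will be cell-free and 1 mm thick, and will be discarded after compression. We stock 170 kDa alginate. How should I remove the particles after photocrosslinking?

Big molecules must leave an intact network here, and that often goes incompletely. Citrate dissolves the particles, but chains this long can remain for two days, probably snagged in the GelMA. Labs differ on this. If I needed empty pores, I'd shorten the alginate to about 16 kDa, with three days' stirring at 80 °C, and check clearance by fluorescence.

But residue matters only if it can change my answer. With short chains at high particle loading, partly leached gels are about as soft as cleared ones, over tenfold below solid GelMA, so at a similar loading I doubt that uncrosslinked long chains could hide a mere halving, which I'll measure directly anyway.

I'll use the stock alginate, leach for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline, rinse, and compress alongside solid discs.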